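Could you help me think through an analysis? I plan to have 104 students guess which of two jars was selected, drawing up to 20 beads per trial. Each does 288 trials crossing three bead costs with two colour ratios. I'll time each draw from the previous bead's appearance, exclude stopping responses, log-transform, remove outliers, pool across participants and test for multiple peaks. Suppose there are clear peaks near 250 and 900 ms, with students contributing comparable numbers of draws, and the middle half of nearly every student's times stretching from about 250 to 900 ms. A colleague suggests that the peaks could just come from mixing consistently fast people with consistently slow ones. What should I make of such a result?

My timer responds to everything between a bead appearing and the next keypress, including perception, deliberation and movement. Stable differences in any of these could produce two pooled peaks, so I ask what I'd see if nobody switched between fast and slow responses. Fast students would have their middle half clustered near 250 ms, and slow students theirs near 900 ms. Instead, nearly everyone has about a quarter of their draws at or below 250 ms and a quarter at or above 900 ms. That 3.6-fold spread lies within individuals, and comparable draw counts prevent a few unusual students from dominating.

What else could give this signal? Each student might respond quickly when beads are free and slowly when they are costly, or tap through early beads and pause near a decision. Those effects could easily be large enough, but they would explain the variation within people without rescuing the colleague's account. Stopping responses are already excluded, and although a log scale affects the shape of peaks, it cannot create that individual spread.

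I would therefore read the result as fast and slow draws occurring within nearly every student, and reject the mixture of consistently fast and slow people. I'd next plot individual distributions by cost, colour ratio and draw position to see when each kind occurs. Preplanned sampling versus deliberation is a plausible interpretation, though timing alone doesn't establish two mental processes.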